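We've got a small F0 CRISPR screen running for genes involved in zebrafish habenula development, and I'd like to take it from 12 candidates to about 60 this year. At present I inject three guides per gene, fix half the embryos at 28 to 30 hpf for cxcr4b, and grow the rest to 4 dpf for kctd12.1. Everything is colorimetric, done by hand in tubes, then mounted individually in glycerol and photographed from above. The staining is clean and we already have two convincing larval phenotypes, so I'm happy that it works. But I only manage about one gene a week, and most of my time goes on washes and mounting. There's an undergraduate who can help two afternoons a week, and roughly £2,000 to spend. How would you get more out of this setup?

I'd move the in situs into mesh baskets, stop mounting embryos for routine scoring, and screen with kctd12.1 first. The remaining 48 genes then become eight batches of six, which at one batch every three weeks leaves time for repeats.

Buy or make nylon mesh baskets for 24-well plates, with a holder so they all lift together into prefilled wash plates. Use 15 to 20 larvae per basket, and include control-injected siblings from each injection day plus one of your two hits. Run one batch alongside tubes first, since baskets carry over more liquid and may need an extra wash. Seal the plates in a humid box for hybridisation.

Move the early fixation to about 36 hpf at 28.5°C. Around 28 hpf, the paired cxcr4b patches are mainly pineal neurons and can look normal even when habenular progenitors fail to form, so treat any normal early results so far as undetermined. Score the habenulae separately from the pineal, check that controls are positive, and confirm losses with brn3a at 48 hpf.

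Store the 36 hpf embryos in methanol at minus 20°C and stain cxcr4b only for hits, starting with your existing two. That nearly halves the staining. You would miss early defects that recover, so keep both markers if those matter to you.

Score under the dissecting scope with larvae dorsal side up in moulded agarose grooves. Use fixed categories such as normal, reduced, absent, symmetric and reversed, take one group photograph, and mount only a few examples per hit. The undergraduate can prefill plates, array larvae and provide a second blind score, all of which fit into separate afternoons.

I'd allow roughly £300 for baskets and moulds, £200 for a repeating pipette, £700 for staining reagents and £800 for validation, assuming guides are funded separately. If they aren't, price them first, because 144 synthetic guides would probably exceed your budget and transcribing your own is much cheaper. Confirm hits with independent guides, and check cutting before trusting any negative you care about.

If you can get a habenular reporter line, live screening is faster still for size defects, though it may miss changes in left-right identity. HCR is better saved for hits, where two markers in the same larva justify the cost.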